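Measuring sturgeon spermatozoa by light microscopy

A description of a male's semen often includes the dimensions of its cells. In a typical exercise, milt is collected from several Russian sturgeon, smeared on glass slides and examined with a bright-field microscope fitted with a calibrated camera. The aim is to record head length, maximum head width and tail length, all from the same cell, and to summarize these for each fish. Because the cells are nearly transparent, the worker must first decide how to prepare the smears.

The choice of stain largely decides whether these measurements are right. Spermac is recommended because it shows both head and tail, with dimensions close to those seen by electron microscopy.

Diff-Quik, familiar from mammalian and trout work, swells Russian sturgeon sperm heads even after fixation. Its usual schedule enlarges the head without revealing the tail. Longer staining gives marked swelling and only a faint tail, while very brief dips spare the head but leave the tail barely visible. Plain eosin presents a similar dilemma. Treating all slides alike is no remedy, since the heads still measure too large.

Prepare and measure the smears as follows.

1. Immerse each smear in the Spermac fixative for 5 minutes.
2. Air-dry it for 15 minutes at 37 °C.
3. Stain for 1 minute each in solutions A, B and C, washing in tap water after every solution.
4. Air-dry the slide and photograph it at 1000×.
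5. Examine the first few slides for distortion as well as contrast before staining the remainder.
6. Measure about 30 cells per male, including the acrosome in the head and the midpiece in the tail. Record separately any cells showing the filament of a reacted acrosome.

Expect heads roughly 8 µm long and 1.3 to 1.5 µm wide, with tails of around 50 to 55 µm. Rounded or much wider heads suggest swelling, and much shorter tails suggest unstained tips. Whenever a change in timing merely exchanges one fault for the other, a different stain is needed.

For fresh semen, Trypan Blue also outlines heads well. Mix a drop with 10 µL of semen, smear, wait 2 minutes and rinse. Confirm tail visibility yourself, as its measurements have not been checked against reference values.

The evidence for these recommendations is limited and partly visual. With another species or fixation method, first compare stained heads with unstained cells or electron microscopy values.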